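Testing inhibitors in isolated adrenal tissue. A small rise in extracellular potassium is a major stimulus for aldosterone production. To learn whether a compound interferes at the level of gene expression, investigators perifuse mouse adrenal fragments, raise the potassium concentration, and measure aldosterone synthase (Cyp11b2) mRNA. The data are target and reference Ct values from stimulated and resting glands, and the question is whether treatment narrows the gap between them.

Most investigators reach first for male mice, hoping to reduce hormonal variation. Yet a 90-minute step from 3 to 5 mM K+ can leave male fragments uninduced, making inhibition impossible to measure. Use females, in whose tissue the same step roughly doubles the transcript. Dietary responses are a poor guide, since intact animals of either sex raise aldosterone when fed potassium.

Allow about six eight-week-old C57BL/6 females per treatment. Provide chow below 0.02% potassium overnight, a customary step of unproven necessity. Perifuse defatted, quartered glands in carbogen-gassed medium at 37°C and 0.15 mL/min. Follow 30 minutes of equilibration at 3 mM with 60 minutes of compound, vehicle or 10 nM tacrolimus, the inhibition control. Maintain treatment while stimulating one gland for 90 minutes and resting the other.

Compare ΔΔCt, the stimulated minus resting normalized Ct, across treatments once vehicle shows a value near −1.

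The sex difference rests on little evidence, may depend on strain or stimulus, and should not be assumed in humans. Work requiring males begins by establishing induction, with females as positive controls.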